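A test modelled on typical specimens loses the genuine ones that lack the tested trait. Water laboratories confirm Legionella pneumophila by its need for cysteine and its clumping of antibody-coated beads. For unknown reasons, some true isolates fail both tests, so contamination is undercounted. Two criteria offer little protection when both miss the same class.

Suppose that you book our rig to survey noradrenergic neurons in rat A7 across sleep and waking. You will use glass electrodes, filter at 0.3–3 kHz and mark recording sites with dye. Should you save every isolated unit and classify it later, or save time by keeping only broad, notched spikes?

The second option discards cells on appearance before anything else can vouch for them. Width and notch are your cysteine and bead tests: many putative noradrenergic A7 cells have no notch, and their durations overlap those of their neighbours. You would undercount them and think their waveforms more uniform than they are.

Save everything. What better distinguishes these spikes is a trough that comes late relative to the first phase. With the averaged spike's main peak upward, divide onset-to-trough time (D3) by the time from onset to the baseline crossing after the peak (D2). Treat ratios above about 1.7 as candidates, adjusting this provisional cutoff to the gap in your histogram. Call them putative noradrenergic, notched or not, if their sites lie among tyrosine hydroxylase-positive neurons.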